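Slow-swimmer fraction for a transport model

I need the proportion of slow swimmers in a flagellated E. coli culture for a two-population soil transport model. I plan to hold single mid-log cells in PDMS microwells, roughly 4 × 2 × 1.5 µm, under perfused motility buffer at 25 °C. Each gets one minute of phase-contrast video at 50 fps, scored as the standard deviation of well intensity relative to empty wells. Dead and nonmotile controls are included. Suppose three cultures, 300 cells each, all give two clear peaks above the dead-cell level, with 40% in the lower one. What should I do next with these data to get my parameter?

It depends on what makes a well flicker. Your score measures how much the image changes as a cell moves inside a small box, whereas the model needs to know how quickly cells travel. Before equating them, consider what else could produce two peaks.

Dead or paralysed cells are an unlikely explanation, since both peaks exceed the dead-cell level and you have a nonmotile control to place Brownian motion. Sampling noise isn't a serious candidate either, because 900 cells from three agreeing cultures fix the fraction to within a few percentage points. Oxygen or energy running down would be a concern in sealed chambers, but perfusion and one-minute recordings make that improbable.

The fit between cell and well is harder to dismiss. Mid-log E. coli are about a micrometre wide and roughly two to four micrometres long, with flagella longer than your entire well. A short cell can turn around and shuttle about, giving large intensity changes. A longer one can't turn in a two-micrometre width and has little room to move lengthwise, so it may only wobble or spin about its axis, even with perfectly good motors. That would put it above the dead cells but below its smaller neighbours. A smooth spread of lengths could thus split into two peaks, and it would do so reproducibly, because every culture has a similar size distribution. Even for cells that fit, intensity standard deviation mostly reflects which positions they visit, rather than how fast they move between them.

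I wouldn't enter 0.40 in the model. I think confinement is a substantial risk, although these data can't establish that it caused the split. First, measure cell lengths in your existing videos and see whether the lower peak holds the longer cells. Then get the parameter by tracking dilute, freely swimming cells in a deep chamber, away from surfaces, in the same buffer at 25 °C. Use a slow fraction only if those run speeds support two populations.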